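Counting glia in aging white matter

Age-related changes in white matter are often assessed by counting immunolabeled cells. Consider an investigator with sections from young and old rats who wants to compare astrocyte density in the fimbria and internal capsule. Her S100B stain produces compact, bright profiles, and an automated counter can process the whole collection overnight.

A marker must first be judged by the share of astrocytes it labels. In mouse corpus callosum, limited evidence suggests that S100B can be nearly complete at the midline yet overlook about a third laterally. Rat tracts need their own check, since altered expression could pass for altered density.

Co-label each tract at each age for S100B, GFAP and SOX10. After excluding SOX10-positive oligodendroglia, divide the cells positive for each marker by those positive for either. Select the marker whose fraction stays high at both ages, and only then consider automation.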